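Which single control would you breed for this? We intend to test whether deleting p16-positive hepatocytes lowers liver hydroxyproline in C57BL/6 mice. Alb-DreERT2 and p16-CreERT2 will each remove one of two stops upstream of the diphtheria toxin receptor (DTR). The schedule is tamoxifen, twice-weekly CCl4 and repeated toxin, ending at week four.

**Best answer:** You are trusting one small modification to inactivate something completely, and such changes often leave function behind. The carrier protein TRC40, with its binding groove supposedly ruined by mutation, still holds certain cargoes. The mechanism is different, but the untested assumption is the same.

Yours is the lone stop remaining throughout the hepatocytes once Dre acts. It probably lets a little DTR through, and across so many cells, weeks of toxin can cause mild fibrosis without Cre. A Dre-negative control would miss this and shrink your apparent benefit.

Breed Alb-DreERT2 plus DTR littermates without p16-CreERT2, and match all three treatments. Skipping tamoxifen leaves both stops intact, and skipping toxin leaves any leak harmless, so give both. Add zone-by-zone histology, since hydroxyproline cannot show where the collagen lies.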